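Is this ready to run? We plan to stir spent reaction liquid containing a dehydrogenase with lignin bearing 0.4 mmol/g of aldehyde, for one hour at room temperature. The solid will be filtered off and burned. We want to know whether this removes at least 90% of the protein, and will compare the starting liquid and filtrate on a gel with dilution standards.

With so few linkers, your protein meets plenty of bare solid, which can bind through many weak contacts. Cotton used to collect fish mucus loses proteins, probably in just this way. On lignin, sparse aldehydes can also leave a bound enzyme nearly inactive, probably through contact with the hydrophobic backbone.

That may well happen in your flask. To mislead you, however, it would have to affect a conclusion about activity or the means of attachment. You are measuring removal and burning the solid, so adsorbed, inactive protein counts just as much as covalently bound, active protein. Keep your carrier, stir for the hour, filter and run the gel as planned.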